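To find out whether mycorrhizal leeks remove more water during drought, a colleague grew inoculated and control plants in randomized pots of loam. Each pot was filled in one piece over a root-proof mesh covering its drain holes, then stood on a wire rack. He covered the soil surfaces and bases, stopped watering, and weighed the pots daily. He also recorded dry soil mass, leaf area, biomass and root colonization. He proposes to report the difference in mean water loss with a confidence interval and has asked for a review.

His subtraction is appropriate. Mesh complicates such comparisons when water must cross it to get from a soil compartment to the roots. Drying loam can lose contact with the fabric, stranding water in controls, while hyphae apparently restore the connection. That design calls for fungus-free baselines with and without mesh.

Here the mesh only covers the drain holes. All the soil lies on the same side as the roots, so no water has to cross it to reach the plant. There is no barrier to calibrate, and he can proceed as planned.

1. Confirm from the root records that inoculated plants were colonized and controls were not.
2. Check that the groups began with similar dry soil masses and water contents, and that drainage had ended before the first weighing. Otherwise, unequal supplies could look like unequal uptake.
3. Subtract each pot's final mass from its starting mass over the same interval. One gram lost is about one millilitre of water. With surfaces and bases covered, this is mostly transpiration.
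4. Subtract the control mean from the inoculated mean, treating each pot as one replicate. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of pots. Multiply this by the appropriate Welch t value to get the half-width of the 95% interval.
5. Plot cumulative loss against time. This shows whether one group simply used its water sooner or ended with drier soil.
6. Present leaf area and biomass alongside the result, because larger plants generally use more water.

He can report the difference as the effect of inoculation on water removal by leeks in these undivided pots. It includes any effects through plant size, roots and soil properties, so it does not isolate the amount carried by hyphae.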